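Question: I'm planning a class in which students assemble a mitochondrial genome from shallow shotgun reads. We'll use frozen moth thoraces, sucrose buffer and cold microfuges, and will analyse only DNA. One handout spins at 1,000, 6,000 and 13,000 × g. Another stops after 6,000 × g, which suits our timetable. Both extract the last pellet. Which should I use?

Best answer: Freezing is the usual worry because it impairs respiration, but you only need DNA, and frozen thoraces serve for that.

Look instead at how each handout decides what its pellet is. Both rely on a single behaviour, settling, and a behaviour common to two things identifies neither. Spectroscopists face this when an intense X-ray peak from a two-iron enzyme fits either an open core or a distorted closed one.

Your two candidates are mitochondria and nuclear material, probably small or broken nuclei. In moth thorax, 1,000 × g leaves much nuclear DNA suspended, and the 6,000 × g pellet has no higher a mitochondrial share than the original tissue. Students might get too few reads to assemble.

Use the longer handout, with 10 minutes at 4 °C per spin. Tell students to save the 6,000 × g supernatant and extract the pellet it gives at 13,000 × g. Before term, check middle forces between 2,000 and 8,000 × g on your species, and keep whichever gives the highest final mitochondrial-to-nuclear qPCR ratio with sufficient DNA.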